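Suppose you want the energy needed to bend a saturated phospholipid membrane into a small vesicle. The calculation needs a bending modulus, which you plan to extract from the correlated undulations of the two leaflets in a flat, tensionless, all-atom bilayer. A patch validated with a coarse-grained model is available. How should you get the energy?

Most people would reuse the patch. But a periodic side L permits only q = (2π/L)√(i² + j²) for integers i and j, and leaflets stop moving together near a wavevector qd. In DPPC, qd is about 25% lower in CHARMM36 than in MARTINI, so your patch may supply too few modes.

Fit the all-atom leaflet cross-spectrum C below 0.9qd to L²q⁴C/kT ≈ (1/κ + q²/κθ)[1 − (q/qd)⁴], varying qd, bending modulus κ and tilt modulus κθ. With at least four distinct nonzero magnitudes and moduli stable across time blocks and cutoffs, calculate the energy. Otherwise, enlarge the patch.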